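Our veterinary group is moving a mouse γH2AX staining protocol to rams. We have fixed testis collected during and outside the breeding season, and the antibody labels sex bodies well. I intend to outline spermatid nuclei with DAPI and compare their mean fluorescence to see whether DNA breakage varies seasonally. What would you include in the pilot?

Make an acrosome co-stain the center of your pilot. In mice, anti-γH2AX has been suspected of labeling the acrosome, which hugs the nucleus. The suspicion is unverified, labs differ over round spermatids, and it may not apply to sheep. If it does, nuclear outlines could collect signal unrelated to breaks. Good sex-body staining and a blank no-primary slide would give no warning.

Add peanut agglutinin at about 5 µg/mL, rule out bleed-through with single stains, and take confocal slices about 0.3 µm apart. Look through every stage of normal ram testis, plane by plane, for γH2AX tracing the acrosome.

Where it does not, keep your DAPI outlines. Where it does, exclude the acrosome plus a margin set by measured blur. Then compare each ram's values with no mask, that mask and a wider one, reporting lost volume and unscorable cells.

Match developmental steps across seasons, because elongating spermatids produce real γH2AX during remodeling. Use ram staging criteria for this. Support any seasonal difference with another γH2AX antibody and TUNEL.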